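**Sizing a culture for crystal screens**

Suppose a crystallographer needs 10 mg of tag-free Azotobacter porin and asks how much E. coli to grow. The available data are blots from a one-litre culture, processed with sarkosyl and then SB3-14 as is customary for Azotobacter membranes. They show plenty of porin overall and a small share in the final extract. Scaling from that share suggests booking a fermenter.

The share of a porin that dissolves depends on what its membranes have already been exposed to. In E. coli material, sarkosyl can render extractable porin insoluble, even though it causes no trouble in the source organism. An estimate based on that route may buy extra cells to cover an avoidable loss, and the pellet cannot be written off as misfolded.

Settle the route first. Extract equal membrane aliquots in 1% SB3-14 or 5% Elugent, either directly or after sarkosyl. Blot the same proportion of each wash, extract and pellet. This check matters because the effect is not known to be general, and sarkosyl serves many porins well.

Next, try tag removal in both detergents. SB3-14 can abolish TEV activity, so an excellent extract may yield no cleaved product.

Carry the best compatible route through nickel purification, cleavage, a second nickel pass and gel filtration. Confirm folding by oligomeric state and by comparing boiled with unheated samples on a gel. Only then calculate:

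Litres required = 10 mg ÷ milligrams of folded, cleaved porin recovered per litre.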